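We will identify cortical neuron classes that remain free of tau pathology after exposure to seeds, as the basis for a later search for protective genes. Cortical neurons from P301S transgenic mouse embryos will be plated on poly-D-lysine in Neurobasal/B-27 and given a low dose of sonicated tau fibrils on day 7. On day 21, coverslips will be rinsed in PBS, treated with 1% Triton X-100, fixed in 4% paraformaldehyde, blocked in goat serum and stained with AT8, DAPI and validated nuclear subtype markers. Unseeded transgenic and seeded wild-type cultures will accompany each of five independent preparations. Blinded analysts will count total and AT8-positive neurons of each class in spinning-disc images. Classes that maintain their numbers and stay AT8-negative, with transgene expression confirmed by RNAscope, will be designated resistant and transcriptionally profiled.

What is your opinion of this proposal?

Calling a class resistant rests on an absence of staining, so the question is what else could leave its neurons AT8-negative. Selective death could do so, but the requirement that classes maintain their numbers largely covers this, along with selective detachment. A silent transgene is addressed by RNAscope. Seeded wild-type cultures help exclude signal from the inoculum, and unseeded transgenic cultures reveal spontaneous pathology. Detergent could remove cytoplasmic identity markers, but validated nuclear markers are more likely to remain usable.

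The more serious issue is that 1% Triton X-100 is applied before fixation. This extraction is designed for cells containing mature, insoluble inclusions, which stay behind while soluble tau washes away. It is a good way to demonstrate aggregates, but a negative result indicates freedom from pathology only if all abnormal tau resists detergent. Two weeks after a low seed dose, some neuron classes may instead hold abnormally phosphorylated tau or small oligomers that remain extractable, although results differ between labs on whether extraction hides such seed-induced staining. Those neurons would keep their nuclei, express the transgene and appear AT8-negative, meeting every criterion for resistance despite being affected. None of the controls would expose this, because all undergo the same extraction. Profiling could then nominate genes that hold tau in a soluble, potentially harmful state as protective.

Simply abandoning extraction would create a different ambiguity. Immature neurons normally phosphorylate tau at the AT8 epitope, and transgene overexpression adds to that background. Soluble staining therefore needs to be judged against the same class in unseeded transgenic cultures, while extracted coverslips remain useful for identifying insoluble inclusions.

The proposal should go ahead with one addition: sister coverslips fixed before permeabilisation, with AT8 intensity compared between seeded and unseeded neurons of each class. A class should be designated resistant only if it lacks both insoluble inclusions and a seed-induced rise in this unextracted signal. It is nearly certain that the current procedure removes soluble tau. Whether that would misclassify an entire class is less certain, but the risk is substantial enough to resolve before profiling.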